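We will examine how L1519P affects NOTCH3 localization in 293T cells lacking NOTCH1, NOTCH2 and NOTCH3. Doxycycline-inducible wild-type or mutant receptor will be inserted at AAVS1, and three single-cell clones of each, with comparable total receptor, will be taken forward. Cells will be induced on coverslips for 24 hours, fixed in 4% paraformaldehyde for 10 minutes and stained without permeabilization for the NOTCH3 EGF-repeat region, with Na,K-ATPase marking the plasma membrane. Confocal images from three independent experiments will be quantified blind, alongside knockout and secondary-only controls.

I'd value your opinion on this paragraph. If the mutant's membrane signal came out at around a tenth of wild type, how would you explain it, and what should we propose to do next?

Your stain measures the EGF-repeat region accessible on the outside of the cell, so the question is why so little of it would be there. One possibility is that the mutant cells simply contain too little NOTCH3. That would require something near a tenfold shortfall, and you are selecting three clones per genotype with comparable total receptor, induced from the same locus. Provided that comparison reflects the 24-hour induction, it is not a credible explanation. Loss of the epitope is also unlikely, because residue 1519 lies outside the EGF repeats.

The more serious alternative comes from the mutation's position in the heterodimerization domain of the negative regulatory region. A proline there could loosen the receptor so that it reaches the surface and then sheds its ectodomain, leaving your antibody nothing to bind. To explain the result alone, shedding would have to shorten the ectodomain's surface lifetime roughly tenfold. That is possible, but substituting proline for a leucine in this compact domain is also very likely to disturb folding and prevent export from the endoplasmic reticulum. Retention would readily give normal total protein with little at the surface.

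I would report a marked loss of surface NOTCH3 ectodomain, most likely from misfolding and impaired export, with shedding as a possible contributor. Next, propose permeabilized staining with ectodomain and intracellular-domain antibodies alongside calnexin, GM130 and LAMP1. Add surface biotinylation, blots for furin processing and Endo H sensitivity, and a test of the medium for ectodomain. Retention predicts an Endo H-sensitive, unprocessed precursor that overlaps with calnexin, whereas shedding predicts processed receptor and more ectodomain in the medium. Finally, measure cleaved intracellular domain and Notch reporter activity without added ligand, with and without a γ-secretase inhibitor. A destabilized regulatory region can signal constitutively, so low surface staining need not mean loss of function.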